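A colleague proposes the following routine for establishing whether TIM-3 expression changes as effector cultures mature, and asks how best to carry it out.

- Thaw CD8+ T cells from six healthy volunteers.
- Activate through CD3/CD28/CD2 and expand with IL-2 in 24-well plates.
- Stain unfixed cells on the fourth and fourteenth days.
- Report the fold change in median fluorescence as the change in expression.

Staining unfixed cells is standard, but it sees only surface TIM-3 and could reverse your conclusion. In these cultures, that signal weakens while mRNA per 18S and protein per actin increase, and older effectors carry a bigger fraction internally.

Keep the stain, and reserve cells from every volunteer at both harvests for a D5D5R immunoblot with equal cell numbers per lane. Quantify per cell as well as per β-actin to expose any normalization effect. Replace the single fold change with separate surface and total results.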